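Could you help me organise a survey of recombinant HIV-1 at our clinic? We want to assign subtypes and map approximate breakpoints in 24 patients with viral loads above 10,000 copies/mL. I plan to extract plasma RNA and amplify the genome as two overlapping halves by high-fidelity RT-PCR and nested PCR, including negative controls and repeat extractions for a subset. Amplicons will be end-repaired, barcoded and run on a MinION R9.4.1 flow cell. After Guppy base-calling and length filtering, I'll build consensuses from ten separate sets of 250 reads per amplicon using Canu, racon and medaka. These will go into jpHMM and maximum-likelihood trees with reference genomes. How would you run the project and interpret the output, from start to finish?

Let's follow one viral RNA. In EDTA blood its virion protects it, but extraction exposes it to nucleases, and one break prevents amplification of that half. So we freeze plasma promptly, thaw once and keep extracts cold. At 10,000 copies/mL, 140 µL holds about 1,400 genomes, fewer of them intact, so occasional failures may need more plasma.

During copying, our molecule could become joined to a neighbour's sequence. That creates a false subtype boundary only if different subtypes share the tube, and scattered chimeras are outvoted unless one arises early from very few templates. Repeat extractions check this.

Its DNA copies then wait stably for the pore, where roughly 5 to 10% of bases are misread. Could that mislead us? With 250 reads and polishing, we expect roughly a few errors per thousand bases or fewer, mostly homopolymer indels. These can recur in all ten consensuses, but subtypes differ by roughly 10 to 15%, so the signal comfortably survives.

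We can therefore proceed as planned. We demultiplex strictly, trim primers, match medaka to the Guppy model and compare the ten consensuses, inspecting frameshifts and investigating distinct clusters as possible mixed infections. We join halves whose overlaps agree, run jpHMM, and confirm each segment in a tree with subtype and circulating recombinant references. We report breakpoints as HXB2 intervals, calling reproducible, unmatched mosaics candidate unique recombinants. We should get reliable subtypes and approximate breakpoints for each amplified patient's predominant virus.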